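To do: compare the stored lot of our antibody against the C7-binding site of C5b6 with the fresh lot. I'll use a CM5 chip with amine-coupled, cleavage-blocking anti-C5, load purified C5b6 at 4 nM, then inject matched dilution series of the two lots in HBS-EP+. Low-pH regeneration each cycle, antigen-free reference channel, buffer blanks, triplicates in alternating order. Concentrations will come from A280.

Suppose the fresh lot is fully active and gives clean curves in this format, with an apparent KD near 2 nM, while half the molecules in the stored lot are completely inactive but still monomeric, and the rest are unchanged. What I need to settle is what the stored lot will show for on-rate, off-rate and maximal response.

A280 counts active and inactive antibody alike, so every stored-lot injection contains half the binding-competent concentration entered in the fit. The inactive molecules are monomeric and don't bind, and their bulk contribution is removed by referencing.

Could the capture antibody cover or distort the C7-binding site? If it did so to any serious extent, the fresh lot would fail to bind too. Its clean curves show that the site is available, and both lots see the same surface, so this doesn't affect the comparison.

During association, the observed rate is kon × active concentration + koff. Fitting against a concentration that is twice the true value gives half the on-rate. Dissociation involves only molecules that have bound, and those are unchanged. Maximal response depends on the number of accessible C5b6 sites and the mass of the bound antibody, so the active half can still fill the surface if enough is injected.

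Each stored-lot curve should thus overlay the fresh-lot curve at half the nominal concentration. Responses will be lower below saturation, so the series needs to extend well above the KD, with enough contact time to define the plateau.

The stored lot will show about half the apparent on-rate, the same off-rate and the same maximal response for equal C5b6 capture, moving the apparent KD from about 2 nM to about 4 nM.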